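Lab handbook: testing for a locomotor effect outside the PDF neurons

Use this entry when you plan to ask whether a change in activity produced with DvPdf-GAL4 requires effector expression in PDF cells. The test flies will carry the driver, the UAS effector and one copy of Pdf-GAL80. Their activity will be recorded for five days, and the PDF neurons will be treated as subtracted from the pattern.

1. Confirm that the stock carries Pdf-GAL80, because the choice of repressor matters. A single Cry-GAL80 copy leaves DvPdf-GAL4 working in the PDF-positive s-LNvs, despite their reputation as CRY-positive cells. Pdf-GAL80 removes this driver's reporter expression from PDF neurons, so that problem does not apply here.
2. Make the standard cross, since no additional repressor is needed.
3. Record the test flies alongside parental controls and flies without GAL80, so that conditions match.
4. Treat the PDF neurons as subtracted, and assign a surviving effect to the driver's remaining cells.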